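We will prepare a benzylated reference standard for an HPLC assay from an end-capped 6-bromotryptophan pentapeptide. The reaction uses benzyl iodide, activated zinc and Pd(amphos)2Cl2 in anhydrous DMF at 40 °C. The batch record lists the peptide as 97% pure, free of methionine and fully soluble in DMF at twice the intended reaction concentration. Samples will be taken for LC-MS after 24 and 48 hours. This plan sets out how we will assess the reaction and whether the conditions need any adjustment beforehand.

The reaction will proceed in neat DMF as written. A DMF-rich blend with DMSO is useful when a pentapeptide dissolves poorly, a condition associated with low conversion and bromine loss. This batch dissolves at double the concentration needed, so that concern does not apply.

At each time point, we will integrate product, starting bromide and debrominated peptide at 220 nm and express each as a share of their sum. Roughly 80–90% product with under 10% debromination will count as success. The standard will then undergo HPLC purification and an NMR purity check.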